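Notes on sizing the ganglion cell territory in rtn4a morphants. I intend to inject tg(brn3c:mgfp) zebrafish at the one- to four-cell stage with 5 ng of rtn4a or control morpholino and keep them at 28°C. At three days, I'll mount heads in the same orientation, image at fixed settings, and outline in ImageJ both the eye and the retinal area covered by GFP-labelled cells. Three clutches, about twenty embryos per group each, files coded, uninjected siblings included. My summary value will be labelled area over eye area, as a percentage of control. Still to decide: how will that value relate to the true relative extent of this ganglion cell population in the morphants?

The outline depends on brn3c-driven GFP, so cells that stopped expressing it would be counted as absent. Is that likely here? Rtn4a is a membrane protein, mainly of the endoplasmic reticulum, and I have no particular reason to expect it to control this promoter. GFP is also stable, and moderate dimming would barely move a boundary drawn around many labelled cells. Whole patches would have to go dark while their cells remained.

The value should therefore track the true relative extent of the brn3c population at three days. Roughly 100% means that the territory is proportionate to the eye, while 70% means that it occupies about 30% less of the eye than in controls.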